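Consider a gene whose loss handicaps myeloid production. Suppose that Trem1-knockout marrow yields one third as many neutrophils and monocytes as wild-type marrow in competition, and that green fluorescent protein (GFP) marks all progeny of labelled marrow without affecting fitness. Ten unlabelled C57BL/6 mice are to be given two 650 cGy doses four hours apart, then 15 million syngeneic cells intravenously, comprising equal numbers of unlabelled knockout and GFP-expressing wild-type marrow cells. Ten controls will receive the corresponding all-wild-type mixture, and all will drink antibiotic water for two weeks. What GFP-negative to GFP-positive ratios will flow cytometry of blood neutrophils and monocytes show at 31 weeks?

Starting from equal inputs, I expect one knockout cell for every three wild-type cells, so 25% should be GFP-negative, against 50% in controls.

Surviving recipient marrow would also be GFP-negative, so I need to size its contribution. To lift the knockout ratio to 1, the host would have to supply a third of the myeloid cells. A total of 1,300 cGy is myeloablative in C57BL/6 mice, and 15 million donor cells should overwhelm the few surviving stem cells. Blood neutrophils and monocytes turn over within days, so at 31 weeks they reflect the engrafted marrow, unlike radioresistant T cells or tissue macrophages. I would estimate host contribution at a few percent or less. Even 5% would move the ratios only to about 0.40 and 1.1.

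Rejection of GFP-expressing cells could also raise both ratios, but this conditioning strongly suppresses rejection, and the immune system regenerates in the presence of GFP, favouring tolerance.

I therefore expect GFP-negative to GFP-positive ratios of about 0.33 in the knockout mixture and about 1 in controls, for both neutrophils and monocytes. Residual host cells may nudge both slightly upward, but the roughly threefold defect will remain clear.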